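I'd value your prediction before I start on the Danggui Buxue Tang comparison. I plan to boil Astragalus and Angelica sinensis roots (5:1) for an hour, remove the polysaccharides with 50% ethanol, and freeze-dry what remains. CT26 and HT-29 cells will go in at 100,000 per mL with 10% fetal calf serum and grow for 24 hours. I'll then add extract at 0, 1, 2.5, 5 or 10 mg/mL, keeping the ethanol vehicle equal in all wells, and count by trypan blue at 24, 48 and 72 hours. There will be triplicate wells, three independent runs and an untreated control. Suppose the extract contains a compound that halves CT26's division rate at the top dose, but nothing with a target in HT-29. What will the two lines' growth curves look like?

With the polysaccharides gone, much of your extract will be small sugars, amino acids and salts, so I wonder whether 10 mg/mL could stress both lines osmotically. Taking an average molecular mass of 200 to 350, that adds roughly 30 to 50 mOsm/kg to medium at about 300, perhaps a little more with the salts. These lines generally adapt to that, and appreciable killing would take a considerably larger rise. It shouldn't obscure a halved division rate.

That leaves the growth arithmetic. If control CT26 cells double roughly daily, they will increase about 2-, 4- and 8-fold after dosing, against 1.4-, 2- and 2.8-fold at the top dose. Crowding may flatten the controls by 72 hours and trim that difference. Slower division alone won't produce blue cells, so viability should stay high.

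I expect the CT26 curves to fan out with dose, all still rising, with the top dose at roughly 70%, 50% and 35% of control on successive days. The HT-29 curves should essentially overlap their control at every dose.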